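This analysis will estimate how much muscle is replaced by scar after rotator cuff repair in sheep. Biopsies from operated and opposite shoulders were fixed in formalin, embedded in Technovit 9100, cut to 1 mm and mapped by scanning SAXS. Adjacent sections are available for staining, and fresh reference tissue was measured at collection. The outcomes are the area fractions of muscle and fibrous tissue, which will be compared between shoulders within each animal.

Both fractions depend on valid pixel labels. Classifying by native peaks could miss muscle and scar alike, because this embedding can abolish collagen reflections and move the surviving muscle reflections to about 1.4 times their original q.

1. We will divide the fresh muscle positions by 0.7, expecting about 0.25 and 0.43 nm⁻¹, and refine them on summed equatorial profiles.
2. Pixels will count as muscle when two broad Gaussians plus background reveal peaks perpendicular to the fibres, with a position ratio near √3.
3. We will sum meridional profiles from known connective tissue and seek orders at q = 2πn/D, for D of 64–67 nm. Only if they appear will collagen peaks define scar.
4. Otherwise, fibrous area will come from registered sections stained for collagen. Pixels without peaks will be assigned by histology and never assumed to be free of scar.
5. Paired differences will be calculated once these labels are verified.

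Evidence for this resin effect is limited and comes from cattle, so we will check it on an unoperated shoulder first.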